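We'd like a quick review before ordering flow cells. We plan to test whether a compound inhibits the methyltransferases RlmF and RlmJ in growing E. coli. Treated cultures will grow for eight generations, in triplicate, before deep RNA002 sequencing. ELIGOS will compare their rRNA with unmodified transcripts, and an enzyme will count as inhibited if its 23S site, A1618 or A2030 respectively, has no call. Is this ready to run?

Your design measures success by the disappearance of a signal, without establishing that the signal starts out present. Any readout already at its floor will make an inert treatment look effective. Nor does one working readout vouch for another, even when both concern the same chemical group.

Both your enzymes make m6A, but this method normally detects A2030 and misses A1618. Even solvent alone could therefore look like a selective RlmF inhibitor. The cause of the difference is unknown, and it hasn't held uniformly across laboratories, so you need to check it in your own hands.

Add solvent-treated wild-type cultures, process them identically, and interpret each site only if it is called there. Search about five nucleotides on each side. If A1618 is uncalled, record RlmF activity as undetermined by sequencing and measure that site with SELECT or oligonucleotide mass spectrometry. The same restriction applies to the three m5C sites and m4Cm1402, should you use them to assess selectivity.

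Keep A2030 if the controls show it, because its disappearance would then suggest reduced RlmJ methylation. Check that its error rate has moved towards the unmodified transcript's, and confirm with a site-specific assay before calling the compound a hit.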